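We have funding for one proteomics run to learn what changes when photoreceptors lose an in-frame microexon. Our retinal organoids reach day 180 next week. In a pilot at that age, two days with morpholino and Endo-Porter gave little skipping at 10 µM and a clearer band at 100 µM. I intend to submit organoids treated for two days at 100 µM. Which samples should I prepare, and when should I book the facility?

Book for at least four weeks after the first dose, and treat with 10 µM weekly. At 100 µM you risk profiling injury, since toxicity rises from around 25 µM. Your weak low-dose result may simply be early. Over a month, skipping can grow to about a third of transcripts after one dose, or beyond half with weekly treatment, and proteins need time to follow.

1. Dose on days 0, 7, 14 and 21, treating age-matched organoids identically with control oligo. Keep a consistent, recorded feeding schedule.
2. Reserve organoids for weekly RNA checks, including some dosed only once. Express the skipped product as a percentage of skipped plus full-length. These checks matter because the expected timing has little independent confirmation.
3. Harvest independent replicates on day 28 if skipping is substantial and lactate dehydrogenase release remains low. If skipping is low but climbing, postpone.
4. Include a knockdown of all isoforms, and measure the target's total RNA and protein. An in-frame skip can reduce protein abundance, which could explain downstream changes by itself.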